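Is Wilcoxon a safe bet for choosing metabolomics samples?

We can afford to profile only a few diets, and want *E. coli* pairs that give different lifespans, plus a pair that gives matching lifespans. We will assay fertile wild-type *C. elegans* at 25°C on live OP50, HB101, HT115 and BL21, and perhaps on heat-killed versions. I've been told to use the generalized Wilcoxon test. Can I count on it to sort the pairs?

Best answer: Yes, for live HB101 or HT115 against OP50, it works. Those foods increase mean lifespan by about 15%, with a survival gap that opens early and later closes. Wilcoxon stresses early deaths and detects this clearly, even in data where logrank misses it. Relying on logrank alone could put a truly different pair into your matching slot. The shorter life on BL21 than on OP50 shows up with either test.

Commit to Wilcoxon before the assays, and publish logrank alongside it for its better sensitivity to late effects. Neither test can certify a match, though. For that, repeat the comparison and require the confidence interval for the difference in Kaplan-Meier means to rule out anything you would consider meaningful.

The early pattern hasn't been established for killed bacteria. If you add them, first overlay pilot curves from about 75 worms per diet, and adopt Wilcoxon only if an early gap has largely vanished or flipped by 75% mortality.

For now, budget for live OP50 against HB101 and HT115, and fill the matching slot only when a pair passes the interval requirement.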